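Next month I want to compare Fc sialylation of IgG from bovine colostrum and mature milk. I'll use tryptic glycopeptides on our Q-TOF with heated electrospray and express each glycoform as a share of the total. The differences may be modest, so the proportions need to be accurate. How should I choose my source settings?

Sugars lost in the source leave smaller glycoforms at the parent's retention time. I'll therefore measure F = D/(D + P) there, with P the sialylated parent's area and D the area for one sialic acid fewer, keeping native forms resolved.

For Lys-C IgG1 Fc glycopeptides on a Xevo TQ-S, gentler heat, gas and capillary voltage reduce fragmentation, while cone tuning barely matters. My system may differ, so I'll compare triplicates at current settings, lower cone and offset only, and lower heat, gas and capillary only. Then I'll optimize whichever groups reduce F.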